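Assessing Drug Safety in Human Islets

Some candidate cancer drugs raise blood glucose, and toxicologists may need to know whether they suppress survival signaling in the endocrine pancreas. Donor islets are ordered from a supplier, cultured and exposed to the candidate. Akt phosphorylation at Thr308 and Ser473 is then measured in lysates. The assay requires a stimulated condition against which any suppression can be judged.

Most investigators first stimulate with insulin or IGF-1. That may leave almost no signal to suppress, making an inhibitor look harmless. Purchased islets, including those from non-diabetic donors, are often resistant, in part because prolonged mTOR/S6K1 activity impairs IRS coupling to Akt.

Restore the response before testing inhibition. Following overnight recovery, place 150 islets in 1 mL of CMRL-1066 with 10% serum and about 5 mM glucose. Add 100 ng/mL IGF-1 together with MSDC-0160, which reduces mTOR activity, for 90 minutes at 37°C. Of 10, 20 and 50 µM, select the lowest concentration that clearly increases both sites. Include vehicle and each agent singly, and express phospho/total Akt relative to the donor's vehicle. Normalized phospho-S6 should decline, and LY294002 pretreatment should prevent the Akt increase. Then measure how far the candidate reduces this restored signal.

The approach has limited support and has not given uniform results across laboratories. Validate it locally, and use ligand alone wherever that gives a reproducible response.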